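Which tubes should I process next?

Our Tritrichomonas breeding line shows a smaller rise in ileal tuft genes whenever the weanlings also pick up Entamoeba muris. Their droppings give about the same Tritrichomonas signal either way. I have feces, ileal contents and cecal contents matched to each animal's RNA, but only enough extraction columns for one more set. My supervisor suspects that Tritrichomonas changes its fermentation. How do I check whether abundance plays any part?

Accepted answer: Spend the columns on the cecal contents. Droppings can look identical even when fewer Tritrichomonas live in the cecum, and tuft gene expression follows that resident population. The ileal tubes are tempting, but their qPCR is patchy. Assaying succinate won't settle it either, because levels can stay high as the response weakens.

Quantify ribosomal DNA copies and regress expression on cecal copies, group and sex. One common line points toward abundance, without proving causation. An offset at similar loads would give your supervisor's idea a reason for testing.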